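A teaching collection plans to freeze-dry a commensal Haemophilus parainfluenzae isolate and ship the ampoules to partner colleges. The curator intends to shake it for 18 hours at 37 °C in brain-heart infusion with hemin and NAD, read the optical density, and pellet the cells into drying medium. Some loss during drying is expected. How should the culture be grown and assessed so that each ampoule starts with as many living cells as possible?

Work backward from the ampoule. Its live content equals the culture volume used, times the viable count at harvest, times the fraction that survives processing. Optical density cannot supply the middle term, because a cell that grew in the evening and died before dawn still adds cloudiness.

That term reflects the whole night's conditions, which the bacteria themselves alter. The related H. influenzae Rd KW20 acidifies this broth, and at 18 hours it has about fourfold more live cells when started at pH 9.0 than at pH 7.5. The leading explanation is that the alkali offsets acid waste and reduces death, with a shifted or lengthened growth period as the runner-up. Your isolate may benefit similarly, provided it can grow from so high a pH. Its starting pH should therefore be chosen from live counts, as follows.

1. Split autoclaved, cooled broth into two portions. Set one to pH 7.5 and the other to pH 9.0 with 1 M NaOH, then filter-sterilize both.
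2. Supplement with 10 µg/ml hemin and 2 µg/ml NAD at the last moment, as NAD is unstable in base. Omit ornithine if the isolate carries potE-speF, the operon on which Rd KW20's overnight collapse in 50 mM ornithine depends.
3. Give both portions the same log-phase inoculum, for example 1:25 into 5 ml, and shake at 250 rpm and 37 °C.
4. Measure pH and plate serial dilutions in early stationary phase and at 18 hours.
5. Divide the alkaline culture's harvest count by the near-neutral culture's count.
6. Obtain this ratio on three separate days, and dry a sample from each condition to check recovery.

I would give up on the alkaline start if the isolate failed to grow in it, if the ratio did not stay above one, or if poorer recovery after drying erased the gain. I would then use pH 7.5, with an earlier harvest if counts declined overnight. If the ratio exceeds one each time and recovery holds, grow the shipment cultures from pH 9.0.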